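When does a poor result belong to the preparation rather than the protein? A truncated enzyme may be inactive when purified alone and then given its partner, yet active when the two are produced together. The partner probably keeps it from aggregating as it is made.

Likewise, a mutant cytokine may hardly bind an isolated receptor chain, yet attach well to cells that display the complete receptor, where another chain probably holds it. Each protein is underrated when taken from its usual company. Consider a worked case.

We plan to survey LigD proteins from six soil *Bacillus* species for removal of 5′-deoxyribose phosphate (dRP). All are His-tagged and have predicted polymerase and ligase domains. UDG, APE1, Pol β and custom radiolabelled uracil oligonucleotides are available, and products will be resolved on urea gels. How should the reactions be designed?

The survey takes one reaction out of its pathway, and so risks losing contacts that hold the reactants correctly. Here the absent companion would be DNA, so adding a protein partner is no remedy. UDG and APE1 leave a one-nucleotide gap, which *B. subtilis* LigD, unlike Pol β, needs filled before it detectably releases dRP. Its relatives may share this need and be wrongly scored negative.

Let a substrate comparison decide, and don't omit metal merely because cleavage needs none. Assay gapped DNA in about 0.6 mM MnCl₂ with no nucleotide, 10 µM templated dNTP or 10 µM templated NTP. Alongside, test a pre-filled nick with a dangling dRP, without nucleotides. Score an enzyme as filling-dependent if it works only where the gap is, or can be, filled.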